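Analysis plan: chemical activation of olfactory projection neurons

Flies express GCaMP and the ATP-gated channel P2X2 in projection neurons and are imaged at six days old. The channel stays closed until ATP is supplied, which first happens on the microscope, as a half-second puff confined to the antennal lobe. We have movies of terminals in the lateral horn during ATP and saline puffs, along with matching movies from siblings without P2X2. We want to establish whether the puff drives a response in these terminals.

The primary outcome will be terminal ΔF/F. We considered whether this readout could be distorted by the six days of expression. When a channel alters a neuron's electrical behaviour for days, as NaChBac does in Kenyon cells, axonal calcium can return to normal although firing remains almost absent. Such designs need spike counts against injected current. Here the channel first conducts during the recording, so there has been no prolonged perturbation to compensate for. Standard terminal imaging answers our question.

We will correct motion, outline the terminals on the resting image and subtract background. F0 will be the mean fluorescence over the three seconds before each puff, and the response will be the mean of (F − F0)/F0 over the two seconds after it. Repeats will be averaged within each fly.

For every animal, we will subtract the saline response from the ATP response. We will compare these differences between genotypes using Welch's t-test and report a 95% confidence interval. A larger increase in P2X2 flies will be read as activation through the channel.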